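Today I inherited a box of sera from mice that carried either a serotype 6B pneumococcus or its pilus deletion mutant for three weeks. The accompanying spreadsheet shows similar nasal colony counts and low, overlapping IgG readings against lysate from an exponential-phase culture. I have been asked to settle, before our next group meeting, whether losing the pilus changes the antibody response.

Most people would first repeat the ELISA with more replicates, but that preserves its blind spot. Carriage antibodies tend to recognize biofilm-grown pneumococci better, so broth lysate could be concealing a difference. I'll confirm with crystal violet that our wild type forms strong biofilms, adding a strong former if it doesn't. Then I'll lyse its 24-hour adherent growth and mid-log cells identically, coat each at 2 µg/mL, and test all sera, including naive controls, on both. The supporting evidence is limited, so I need both readouts before I write “no effect.”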